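Four days after a mouse's heart attack, most activated repair cells stay dark despite carrying a fluorescent reporter for activation. The reporter probably trails the protein it represents. By day ten they agree, but that cannot validate an early sort.

Cultured cells given several DNA plasmids pose a similar problem. For unknown reasons, many express only part of the set, so counting by one marker understates the output of complete cells. In both cases, a convenient sign overstates a tool's reach.

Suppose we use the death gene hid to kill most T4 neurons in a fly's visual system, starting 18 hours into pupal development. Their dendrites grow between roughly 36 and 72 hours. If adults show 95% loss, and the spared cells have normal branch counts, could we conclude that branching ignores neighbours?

The proof of removal comes after the event of interest, and targets that persist can sustain their usual effect. The adult brain, like the day-ten heart or the lone plasmid marker, certifies too much. Lingering neighbours probably still touch the growing dendrites, so a real influence could be dismissed.

We could not draw that conclusion. Hid can take days to remove these neurons, leaving half their membrane signal more than 50 hours after onset. Equally good drivers in adults can be very unequal in pupae. Label the doomed membranes, measure loss against same-age controls at 36, 54 and 72 hours, and include a driver starting near hour zero. Use whichever clears most while preserving the tissue, and claim independence only for the hours when neighbours were largely gone.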